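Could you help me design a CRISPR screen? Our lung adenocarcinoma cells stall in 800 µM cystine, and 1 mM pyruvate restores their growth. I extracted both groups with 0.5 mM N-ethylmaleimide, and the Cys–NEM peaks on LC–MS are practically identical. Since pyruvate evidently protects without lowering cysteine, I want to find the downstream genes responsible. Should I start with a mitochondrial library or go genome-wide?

Hold the library order, because those peaks cannot show that protection lies downstream. Pyruvate ties cysteine up as the reversible adduct 2MTDC. As NEM consumes free cysteine, the adduct releases more, and a real drop can vanish completely.

First, repeat the comparison with plain 80% methanol, keeping sister wells for NEM and cell volume. By HILIC–MS, measure 1DC and 3GC ([M+H]⁺ 194.0482), the stable thioethers that free cysteine forms with triose phosphates inside cells. Identify them against labelled standards, divide by those standards' areas, and express each relative to cells without pyruvate. Read 2MTDC ([M−H]⁻ 190.0180) in an aliquot free of NEM-quenched standards.

These surrogates have been tested in few lines, so verify that 0.5 µM erastin lowers yours. Also rule out shifts in triose phosphates or conjugate export.

If the conjugates fall while 2MTDC rises and Cys–NEM holds, sequestration becomes your leading explanation. I would then favour a library covering cystine uptake and pyruvate supply. If responsive conjugates stay level, a genome-wide search for downstream protection is better justified.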